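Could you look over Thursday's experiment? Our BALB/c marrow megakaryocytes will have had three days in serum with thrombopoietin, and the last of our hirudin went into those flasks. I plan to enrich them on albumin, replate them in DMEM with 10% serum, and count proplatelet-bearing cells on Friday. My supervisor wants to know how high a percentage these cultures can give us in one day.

A low count on Friday could wrongly suggest poor cells when the plating medium is responsible. Finish maturation in serum, but immediately after enrichment, wash the cells and plate them in warm DMEM alone. Serum withdrawal seems to trap them in G1, the phase that permits proplatelet formation, and raises the 24-hour yield even without hirudin, which marrow otherwise generally requires. Not every lab finds this, so include matched wells with serum across three preparations. Check survival and actual numbers of proplatelet-bearing cells before trusting a higher percentage.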